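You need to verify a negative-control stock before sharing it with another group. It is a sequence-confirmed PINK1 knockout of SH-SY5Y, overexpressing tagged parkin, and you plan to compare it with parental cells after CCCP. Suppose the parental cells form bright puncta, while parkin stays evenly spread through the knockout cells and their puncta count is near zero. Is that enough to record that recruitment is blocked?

Yes. Counts can mislead in this line when inhibition is partial and puncta remain, and that is when punctum intensity and total area are needed. Here parkin stays diffuse, so the puncta themselves are gone and counting registers the loss. An intensity ratio would be undefined in cells without puncta anyway.

Use the same CCCP treatment, exposure and segmentation for both stocks. Count puncta in parkin-expressing cells, average by well, and save representative images. With puncta in the parental cells and essentially none in the knockout, record the block and release the stock.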